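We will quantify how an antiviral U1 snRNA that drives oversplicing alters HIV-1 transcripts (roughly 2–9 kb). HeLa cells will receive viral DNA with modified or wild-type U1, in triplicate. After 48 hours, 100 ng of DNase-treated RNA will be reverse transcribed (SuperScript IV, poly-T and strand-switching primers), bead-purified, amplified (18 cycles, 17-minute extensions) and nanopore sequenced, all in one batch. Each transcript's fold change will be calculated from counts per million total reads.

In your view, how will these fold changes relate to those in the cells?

I would first consider length bias, since a 2 kb transcript might be recovered roughly ten times better than a 9 kb one. But each transcript is compared with itself, so a constant recovery factor divides out. Seventeen minutes also covers 9 kb at roughly a minute per kilobase.

Could PCR saturation make that factor differ between conditions? If the 100 ng is total RNA, it holds roughly 1–3 ng of mRNA. Eighteen cycles allow up to 260,000-fold amplification against a ceiling of around a microgram, so late cycles may plateau even after losses. However, equal inputs dominated by the same HeLa transcripts should plateau at about the same point, with similar biases.

That host background also steadies the denominator. Oversplicing makes viral RNA shorter and easier to recover, but even if viral reads rose from 5% to 10% of the total, other values would shift by only about 5%. A twofold error would need viral reads to dominate or host mRNA to change wholesale, both unlikely here.

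I therefore expect the fold changes to track those in the cells in direction and approximate size. The 9 kb RNA will be undercounted and its estimate noisier, and proportions between different transcripts will be skewed, but each transcript's fold change should largely survive.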